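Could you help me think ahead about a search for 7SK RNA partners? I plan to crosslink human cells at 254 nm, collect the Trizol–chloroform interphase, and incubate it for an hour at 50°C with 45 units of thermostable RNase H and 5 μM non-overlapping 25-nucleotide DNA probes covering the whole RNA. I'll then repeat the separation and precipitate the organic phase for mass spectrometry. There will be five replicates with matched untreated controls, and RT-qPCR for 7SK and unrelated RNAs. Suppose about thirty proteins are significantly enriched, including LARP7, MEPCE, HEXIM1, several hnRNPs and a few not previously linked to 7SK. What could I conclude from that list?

You could conclude that these proteins are strong candidates for direct contact with 7SK in living cells. Recovering LARP7, MEPCE and HEXIM1 supports the method, and the hnRNPs fit the known alternative 7SK complexes that form when P-TEFb is released. This assumes your RT-qPCR shows that 7SK was largely destroyed while the unrelated RNAs survived.

The reason is that 254 nm light links proteins to RNA essentially at the point of contact, and Trizol disrupts noncovalent associations. A protein should therefore move from the interphase to the organic phase because the RNA anchoring it was digested. Five matched replicates give you a good measure of background release.

Each protein will keep a remnant of RNA at its crosslink, and I considered whether that could hold it back. It would need to be long enough to dominate the protein's partitioning. With probes covering all of this roughly 330-nucleotide RNA, and an hour of digestion after denaturing extraction, most remnants should be short stubs, small beside the protein. Any retention would lose partners without creating false ones, and your three core proteins show that release works.

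The new proteins deserve follow-up, starting with those most consistently enriched, for example by CLIP to map their sites on 7SK. The list pools the different 7SK complexes in the cell, and indirect or poorly crosslinking partners may be absent, so CDK9 need not appear.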